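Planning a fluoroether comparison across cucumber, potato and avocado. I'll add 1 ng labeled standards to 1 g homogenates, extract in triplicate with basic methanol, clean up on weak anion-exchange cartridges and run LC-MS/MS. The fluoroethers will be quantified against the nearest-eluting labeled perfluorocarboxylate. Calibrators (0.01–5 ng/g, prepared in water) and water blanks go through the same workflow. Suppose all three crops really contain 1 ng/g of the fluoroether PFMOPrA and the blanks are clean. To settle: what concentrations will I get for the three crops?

Your result depends on how closely the labeled carboxylate, probably PFBA or PFPeA, tracks PFMOPrA in each crop. Extraction and cartridge losses are the smaller concern, since both are short, strong acids that should behave similarly, although avocado fat could separate their recoveries somewhat.

Ionization is the larger problem. The nearest-eluting standard does not actually coelute, and this early part of the chromatogram can contain sharp bands of plant organic acids and other polar anions that survive anion-exchange cleanup. A small retention difference can therefore expose the two compounds to quite different suppression. If the standard loses half its signal and PFMOPrA loses none, you report 2 ng/g, while the reverse gives 0.5 ng/g. Differences of that size are plausible in these extracts. Water calibrators and clean blanks cannot reveal them, and triplicates will reproduce them.

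Expect three crop-dependent values that could miss 1 ng/g by tens of percent to roughly twofold or more, creating a false difference between crops. The direction and ranking cannot be predicted without a test. Spike native PFMOPrA into each homogenate before extraction and check the recovered increment, then quantify by standard addition or crop-matched calibration, or use labeled PFMOPrA if you can obtain it.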